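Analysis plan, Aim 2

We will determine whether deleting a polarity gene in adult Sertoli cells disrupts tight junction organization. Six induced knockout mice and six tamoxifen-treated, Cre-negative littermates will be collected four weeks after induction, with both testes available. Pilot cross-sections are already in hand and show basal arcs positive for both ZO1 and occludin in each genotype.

A quick reading of the pilot could label a severely disrupted knockout as normal. Sections meet the junctional network edge-on, where connected and disconnected strands can produce the same arcs. We will therefore use sections, from one testis, only to locate proteins, including claudin-11, claudin-3 and JAM1.

The primary analysis will use whole-mount tubules from the other testis, stained for ZO1 and for WT1 to identify Sertoli nuclei. We will record confocal stacks inward from the tubule surface and generate maximum-intensity projections, stopping short of the far wall to avoid falsely closing gaps. Several regions per animal will be sampled to cover variation with stage.

A blinded observer will divide the number of Sertoli cells with unbroken outlines by the number examined, giving one value per mouse for comparison between genotypes. This score is unvalidated, so images will accompany it. Batches whose controls lack a connected network will be rejected.

We will record germ cell loss as a possible confounder. Continuous outlines will not be taken to exclude mild defects or to prove sealing.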